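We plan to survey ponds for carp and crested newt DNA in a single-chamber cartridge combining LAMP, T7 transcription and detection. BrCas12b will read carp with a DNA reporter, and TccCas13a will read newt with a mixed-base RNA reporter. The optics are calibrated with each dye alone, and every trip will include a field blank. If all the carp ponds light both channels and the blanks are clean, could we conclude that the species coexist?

Bleed between colours comes to mind first, but your single-dye calibration accounts for it.

What remains is that your evidence would be two signals travelling together, both made by catalysts in the same compartment. When either catalyst can process the other's substrate, the chemistry manufactures that correlation, whatever the samples contain.

BrCas12b, like its relative AapCas12b, can cut RNA once activated. Carp DNA might thus supply the newt signal, and you would map newts into ponds that have none. Field blanks wouldn't expose this, having nothing to activate the enzyme. For your cartridge it is only a suspicion, and even with AapCas12b, one-tube results conflict.

Before inferring coexistence, load abundant synthetic carp target alone and compare the newt channel with a blank. A flat trace supports your reading. A rise that persists without Cas13a means that channel can serve only as an internal control. The fallback is AapCas12b for carp and HheCas13a with poly(U) for newt, starting at 56 °C, once you've verified HheCas13a's one-pot signal. AapCas12b spares poly(U), but other Cas12 enzymes may not, so to keep BrCas12b, first test it, activated, against 1 µM poly(U) in your own buffer.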